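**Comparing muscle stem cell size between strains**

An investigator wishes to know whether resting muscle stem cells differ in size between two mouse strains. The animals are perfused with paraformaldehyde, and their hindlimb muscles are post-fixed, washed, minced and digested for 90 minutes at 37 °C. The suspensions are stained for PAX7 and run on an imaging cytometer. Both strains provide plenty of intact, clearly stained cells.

Lengthy digestion alters living muscle stem cells by activating p38 and JNK, which is why cells intended for grafting need both kinases inhibited and a brief digest. Here, however, the tissue was fixed before it met the enzymes. Fixed cells cannot mount that response, so inhibitors would add nothing and the 90-minute incubation can stand.

The analysis proceeds in the ordinary way. Gate focused, single, PAX7-positive cells, apply the same area mask to every sample, and calculate a median for each animal. Compare strains using animals as the replicates.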